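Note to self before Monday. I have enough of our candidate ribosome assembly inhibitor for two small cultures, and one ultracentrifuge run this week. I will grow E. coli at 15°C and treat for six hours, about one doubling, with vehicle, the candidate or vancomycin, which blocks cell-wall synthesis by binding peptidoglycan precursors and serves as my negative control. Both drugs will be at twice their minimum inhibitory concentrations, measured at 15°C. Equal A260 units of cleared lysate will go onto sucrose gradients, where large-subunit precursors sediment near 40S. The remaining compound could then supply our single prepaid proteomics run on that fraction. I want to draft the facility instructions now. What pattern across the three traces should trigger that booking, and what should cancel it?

The natural rule would be to book if only the candidate produces a 40S peak, and cancel if vancomycin produces one too. That depends on vancomycin leaving assembly alone, so consider what else separates it from vehicle.

Cold itself slows assembly and can leave some precursor, but your vehicle shares the temperature. Potency could shift in the cold, but you measured both inhibitory concentrations there. Equal A260 loading handles differing biomass, although it makes each peak a share of the total, so a smaller 70S peak alone means little.

What remains is that both treated cultures spend six hours at a growth-inhibiting dose while the vehicle doubles. Vancomycin has no ribosomal target, but prolonged envelope stress and growth arrest can unbalance ribosomal RNA and protein production. Large-subunit assembly in E. coli is known to be especially vulnerable in the cold, so vancomycin could well accumulate particles near 40S indirectly. Damaged mature subunits could also sediment there. I consider this a substantial risk, though a clean shutdown of RNA synthesis might leave no peak.

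A shared peak would therefore not show that your candidate is nonspecific. A direct block and secondary stress can give particles with similar sedimentation and different compositions, and composition is what proteomics measures. Harvesting much earlier might reduce the stress, but an hour allows only about 12% new material, risking an unreadable absorbance trace on your only spin. I would keep the six hours.

Tell the facility to book if the candidate shows a clear excess near 40S over vehicle, with a reduced share of mature large subunits across 50S and 70S. If vancomycin resembles vehicle, that strengthens the case. If it also shows the peak, still book, but treat the run as identifying the particle, with direct inhibition unproven, and freeze the matching vancomycin and vehicle fractions for later comparison.

Cancel if the candidate shows no excess near 40S over vehicle, or only a general smear of degraded ribosomes. Nothing in the vancomycin trace alone should cancel the booking.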